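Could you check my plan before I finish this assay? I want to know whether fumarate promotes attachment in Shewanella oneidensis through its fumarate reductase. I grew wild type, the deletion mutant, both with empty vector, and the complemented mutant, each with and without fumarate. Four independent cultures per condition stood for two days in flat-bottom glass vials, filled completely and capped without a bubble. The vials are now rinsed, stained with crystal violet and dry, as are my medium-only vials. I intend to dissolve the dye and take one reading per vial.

One reading per vial is the standard approach, and its weakness is that it adds together biofilm from every surface. That matters in static cultures under air, where a ring grows at the liquid surface while anaerobic respiration may promote attachment mainly on the bottom. A heavy ring, which even an empty vector can cause, may then hide a twofold response, and the two regions need separate assessment.

Your vials were full and had no bubble, so there was no air–liquid interface at which that ring could form. Go ahead with one reading each.

1. Look over the dry vials for dye crystals or patches torn away during rinsing, as you would in any staining assay.
2. Add the same volume of 30% acetic acid to every vial, enough to reach all the stained glass. Treat the medium-only vials identically.
3. Cap them, leave them for 15 minutes and mix. Check that the stain has dissolved.
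4. Transfer 100 µL from each to a fresh plate and read at 590 nm. Dilute any extract that exceeds the reader's linear range.
5. Calculate each amount as (absorbance − blank) × dilution factor × extraction volume.
6. For each strain, divide the amount with fumarate by the amount without it, using the independent cultures as replicates. If the untreated values lie close to the blank, report differences, because ratios will be unstable.
7. Compare these responses between strains. Plasmid-free wild type against plasmid-free mutant tests the gene's role. The empty-vector strains reveal any shift from the vector or its selection, and the complemented mutant should be judged against the mutant with empty vector.

Fumarate may also increase growth, so check culture density in parallel vials before claiming an effect specific to attachment. Measuring succinate will independently show whether complementation restored fumarate reduction.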